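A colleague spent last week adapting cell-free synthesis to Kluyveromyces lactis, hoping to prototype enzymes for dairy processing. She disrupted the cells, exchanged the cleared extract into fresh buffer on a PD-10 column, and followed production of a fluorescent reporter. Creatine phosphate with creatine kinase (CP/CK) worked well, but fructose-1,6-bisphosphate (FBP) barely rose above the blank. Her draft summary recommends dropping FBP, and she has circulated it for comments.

**Review**

An energy source's yield depends on how the extract was processed. A PD-10 column keeps the enzymes but removes small molecules, probably including some that glycolysis needs to use FBP. The self-contained CP/CK system escapes that handicap. With unfiltered Pichia extract, FBP can overtake CP/CK by around twofold. Support for that figure is thin, and it may not carry over to K. lactis, but dropping FBP now would be premature.

My main request is a repeat with extract that bypasses the column. I would not accept NAD and phosphate supplementation in its place, as that does not seem to restore FBP's advantage.

1. Take up washed cells, at 1 mL per gram, in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Try two 15-second bursts with 0.5 mm zirconia beads, keeping everything cold. Clear at 1,500 g for five minutes, followed by 8,000 g for ten.
2. Put just one aliquot through the column. Give filtered and unfiltered material each source at 20 mM, with extract at 35%. Keep the reporter constant and run blanks without template.
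3. In unfiltered material, try 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate singly, in pairs, all together and not at all, in triplicate. Discard unhelpful supplements, watching for inhibition by NAD.
4. Run a central composite design covering FBP, magnesium, buffer, nucleotides and potassium. Fit squared terms and pairwise interactions, because the best FBP level shifts with magnesium, buffer and nucleotides. Reasonable opening values from Pichia are 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mm potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Give CP/CK equal effort separately.
5. Inspect predicted R² and lack of fit, then verify the recipe in new batches.

The summary should recommend unfiltered extract with FBP if it matches or surpasses the strongest CP/CK condition. If her enzyme assays require desalted extract, she should keep CP/CK.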